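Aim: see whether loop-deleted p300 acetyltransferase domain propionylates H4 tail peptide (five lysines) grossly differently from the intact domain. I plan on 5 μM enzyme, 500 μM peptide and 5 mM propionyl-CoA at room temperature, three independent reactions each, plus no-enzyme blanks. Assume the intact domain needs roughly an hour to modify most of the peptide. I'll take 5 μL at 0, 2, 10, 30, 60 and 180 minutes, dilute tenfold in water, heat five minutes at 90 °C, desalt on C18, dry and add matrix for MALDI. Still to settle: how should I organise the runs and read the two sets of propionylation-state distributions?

Run both enzymes and a blank side by side in each of three independent sessions, using shared substrate stocks and staggered starts, then compare the distributions at matched times. Process samples identically and randomise their MALDI positions.

For each spectrum, integrate the peaks carrying zero to five propionyl groups, spaced by 56 Da, and express each as a fraction of their sum. Plot these fractions and the mean number of groups per peptide against time, showing every replicate. A gross difference is a consistent shift well beyond replicate scatter.

The 2, 10 and 30 minute samples will best reveal rate differences, while 60 and 180 minutes show how far modification proceeds. Turnover during heating should last only seconds, which is small against an hour-long reaction, provided samples are heated promptly. The blanks will reveal any chemical propionylation, including during that step. Propionylation alters ionisation and C18 recovery, so the fractions are semiquantitative, but each species behaves alike whichever enzyme made it. Overlapping time courses therefore mean no gross difference in rate or extent under these conditions.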